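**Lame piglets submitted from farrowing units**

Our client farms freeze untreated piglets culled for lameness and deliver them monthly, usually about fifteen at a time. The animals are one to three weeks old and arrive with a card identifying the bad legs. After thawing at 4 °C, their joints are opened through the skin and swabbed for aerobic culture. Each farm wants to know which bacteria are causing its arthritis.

1. **Begin with a normal-looking opposite joint**, then take the two worst, leaving the body cavities closed. This control shows what grows without visible disease.
2. **Remove dirt and wet each site with 70% alcohol.** Flame alone can spare bacteria in hair and folds, and these may have multiplied during thawing. Expect alcohol to cut mixed cultures by roughly half.
3. Let the skin dry and clear away the bottle and wipes, which could ignite. Then flame for 2–4 seconds.
4. Incise with a new sterile blade and rub the synovial membrane, avoiding the cut edges because they carry skin flora.
5. Dispatch swabs in Amies medium that day to preserve viability. Open the joints fully and record lesions, since growth alone does not prove infection.
6. Compare each organism's frequency in affected and control joints, because around a third of cultures may still be mixed. Favour abundant pure growth of a pathogen from a damaged joint. Controls can themselves be infected, so settle doubts by histology.
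7. Log mixed cultures divided by joints sampled, by joint type and control status. Evidence for the alcohol step is limited, so confirm that it performs here.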